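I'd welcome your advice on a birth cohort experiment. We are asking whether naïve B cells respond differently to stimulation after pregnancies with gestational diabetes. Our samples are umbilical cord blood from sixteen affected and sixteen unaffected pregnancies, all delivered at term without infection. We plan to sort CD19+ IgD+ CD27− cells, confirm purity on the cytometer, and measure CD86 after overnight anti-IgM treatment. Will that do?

Yes, your conventional sort is suitable. This gate causes concern when donors have accumulated memory cells that can fall inside it unequally between groups. In adult blood gated computationally from CITE-seq, they can account for roughly a third of events, although fluorescence sorts look much cleaner for unexplained reasons. Adult comparisons therefore call for receptor mutation checks, since a rerun with the same markers cannot reveal hidden memory.

Your cells come from cord blood after uninfected pregnancies. These newborns have formed very little B cell memory, so there is no appreciable pool to contaminate either group. You can proceed as usual.

1. Collect and process all samples alike, with similar delays after delivery. Record gestational age and delivery mode.

2. Stain with a viability dye plus CD19, IgD, IgM, CD27 and CD38. Gate live CD19+ singlets, taking care to exclude nucleated red cells, and collect the IgD+ CD27− population. Cord blood is rich in CD38-high transitional cells, so decide beforehand whether to include them and apply that rule throughout.

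3. Rerun a small aliquot to confirm that the instrument collected the intended events. Reported gate performance varies among labs, so check this on your own sorter and record it for each donor.

4. Plate equal numbers of live cells with and without anti-IgM. Balance the groups across experimental days, and use one reagent lot.

5. Measure CD86 and viability the next morning. Subtract each baby's unstimulated value from the stimulated value, then compare groups with the baby as the unit of replication, allowing for batch and delivery mode.

You do not need receptor sequencing to look for memory cells here. Leave out additional CD20, CD21 and CD24 gates aimed at removing them, too. Those are supported only by computational work and would discard useful cells for no expected benefit.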